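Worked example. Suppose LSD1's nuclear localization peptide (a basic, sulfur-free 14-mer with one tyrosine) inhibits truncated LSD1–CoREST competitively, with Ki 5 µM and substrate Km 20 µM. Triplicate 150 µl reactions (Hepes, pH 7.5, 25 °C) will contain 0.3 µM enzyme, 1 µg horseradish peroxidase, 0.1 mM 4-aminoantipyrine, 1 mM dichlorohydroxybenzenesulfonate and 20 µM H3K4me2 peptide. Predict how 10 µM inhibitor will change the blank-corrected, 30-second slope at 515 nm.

Each demethylation releases one hydrogen peroxide, which peroxidase uses to couple aminoantipyrine and the phenol into a red dye. Because peroxidase has far more capacity than the slow demethylase needs, the slope reports LSD1 activity. Could the inhibitor suppress colour formation itself? It would have to divert much of the oxidant, but it has no cysteine or methionine, and its single tyrosine faces a hundredfold excess of the reporter phenol, so any loss should be negligible.

Competition raises the apparent Km to 20 × (1 + 10/5) = 60 µM. The rate therefore falls from 20/(20 + 20) = 0.50 Vmax to 20/(60 + 20) = 0.25 Vmax. The slope at 515 nm will be about halved.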